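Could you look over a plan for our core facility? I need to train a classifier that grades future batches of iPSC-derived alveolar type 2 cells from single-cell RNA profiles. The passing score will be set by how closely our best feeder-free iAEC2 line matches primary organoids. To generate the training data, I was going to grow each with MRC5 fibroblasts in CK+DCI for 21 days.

Established iAEC2s lose SFTPC within a week on MRC5, and some become KRT17-positive transitional cells. Your classifier would therefore learn to pass drifted batches.

Keep both the reference iAEC2s and future batches feeder-free. Seed primary cells with MRC5 three weeks before capture, then the quicker iAEC2s two weeks later, all in CK+DCI. Collect them on one day at comparable confluence, noting that scores partly reflect feeders and culture age.

Support for this effect is narrow, so compare SFTPC and KRT17 after seven days with and without fibroblasts before fixing your threshold.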